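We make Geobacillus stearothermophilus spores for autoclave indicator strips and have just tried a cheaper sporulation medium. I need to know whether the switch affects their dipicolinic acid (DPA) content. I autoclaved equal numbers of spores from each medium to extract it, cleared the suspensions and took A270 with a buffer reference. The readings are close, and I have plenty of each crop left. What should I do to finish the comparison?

Go back to each crop and take two equal aliquots. Extract one as before, leave the other unheated, and clear both. Use heated minus unheated A270, keeping the raw values in your report.

Close totals can hide a large deficit, since spores containing hardly any DPA may release other absorbing substances without heat. Whether Geobacillus does so is uncertain, and these controls will show you.

Before approving the medium, confirm DPA in both aliquots with terbium fluorescence. Favor that answer as long as a known DPA addition reads back correctly.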